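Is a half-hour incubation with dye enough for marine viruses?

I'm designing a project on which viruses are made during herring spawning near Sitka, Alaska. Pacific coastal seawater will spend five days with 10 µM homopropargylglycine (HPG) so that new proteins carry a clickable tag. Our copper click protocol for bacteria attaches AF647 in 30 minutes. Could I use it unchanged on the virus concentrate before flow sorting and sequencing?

**Best answer**

Newly made viruses in Pacific coastal seawater come out brighter, and the background lower, after six hours of click labeling than after 30 minutes. At the shorter time they can overlap the noise so thoroughly that you miss them. A virus offers far less protein to label than a bacterium, so success with cells is a poor guide.

Wash your concentrate on a 100 kDa filter with 0.02 µm-filtered phosphate-buffered saline, and deoxygenate your solutions with argon. Make a fresh 250 µL reaction containing 0.1 µM AF647-picolyl-azide, 0.5 mM CuSO₄, 2.5 mM THPTA ligand, and 25 mM each of aminoguanidine and sodium ascorbate. Close it and leave it somewhere dark for six hours at room temperature. Do exactly the same with concentrate from water given no HPG.

The reason for the drop in background is unsettled, but the long copper exposure does leave DNA you can amplify and sequence. Wash, counterstain with SYBR Gold, and collect the events above your control on a plot of AF647 against side scatter.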